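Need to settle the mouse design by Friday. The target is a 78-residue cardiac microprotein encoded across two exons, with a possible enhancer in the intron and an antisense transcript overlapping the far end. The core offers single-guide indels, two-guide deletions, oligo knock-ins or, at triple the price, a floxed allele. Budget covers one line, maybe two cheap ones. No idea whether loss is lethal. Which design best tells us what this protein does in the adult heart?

I'd use an oligo knock-in to put a premature stop at the very start of the ORF. Changing a few bases removes the protein while sparing the possible enhancer and antisense transcript, so a phenotype can be attributed to the microprotein. A deletion risks both, and a floxed allele could remove the same elements on recombination. Lethality is a gamble, but a reasonable one: mice lacking phospholamban, sarcolipin or DWORF are viable.

Place tandem stops as close to codon 2 as guides allow, before any transmembrane segment and away from the splice site and antisense overlap. A leftover peptide of even 20 residues may stay active and make the protein look dispensable. Check for downstream in-frame ATGs that could restart a functional product, and mutate them if necessary rather than moving the stops later. Have the edit destroy the PAM and add a restriction site for genotyping.

Spend the remainder on an early frameshift using a different guide, since agreement between independent alleles largely excludes off-target effects. If it proves milder, test its leftover peptide for rescue of the stop line, untagged because even a small tag may inactivate it. Ask the core to keep indel founders from the knock-in injection too, as these are almost free backups. Sequence the locus in the F1s and backcross at least twice.

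Confirm protein loss in heart by antibody or targeted mass spectrometry, though both can miss a short fragment, and measure the host RNA, antisense RNA and neighbouring genes. An early stop can trigger nonsense-mediated decay, so if the host RNA falls, rescue with a cardiac AAV9 carrying only the ORF becomes important. Compare littermates of both sexes by echocardiography, starting with around 10 to 12 per group, and plan a challenge such as pressure overload because baseline phenotypes are often mild.

The floxed allele wins only if you must exclude developmental effects from the outset and can flank the first coding exon without disturbing the enhancer or promoter. It also costs a Cre cross. If your homozygotes die, study the heterozygotes and knock out the gene in adults with AAV9 guides in cardiac Cas9 mice, accepting mosaic loss.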